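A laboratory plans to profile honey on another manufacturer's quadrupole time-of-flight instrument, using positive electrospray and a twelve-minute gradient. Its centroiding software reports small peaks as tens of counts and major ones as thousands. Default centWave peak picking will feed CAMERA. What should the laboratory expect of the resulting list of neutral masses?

Model answer: A preset entry test is being applied to signals of very unequal strength, and such tests selectively miss real cases that leave little trace. Similarly, requiring a logged position inside a harbour misses fishing boats that dock with silent transmitters.

Here the poorly recorded cases would be adducts and fragments, which CAMERA needs alongside [M+H]+. Expect a plausible peak table but too few masses, understating the honey's complexity.

On centroided TripleTOF data, the default prefilter of three scans at 100 can remove most companions while retaining most protonated ions. For this instrument that remains a suspicion, though its intensity scale invites it. Start with `prefilter = c(0, 0)` and lenient peak-shape grouping, then compare with the default. If the suspicion is right, known compounds should lose their companions when the prefilter is on, and it should stay off.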